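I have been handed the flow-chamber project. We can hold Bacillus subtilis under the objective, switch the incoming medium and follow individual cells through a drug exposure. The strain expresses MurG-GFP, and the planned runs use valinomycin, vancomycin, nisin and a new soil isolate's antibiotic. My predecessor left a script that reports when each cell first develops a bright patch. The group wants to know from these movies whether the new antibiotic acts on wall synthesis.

First I need to make the script follow the signal outside the bright patch. I will record large foci, small foci and cytosolic fluorescence separately, because patch onset alone would flag all three reference drugs. MurG apparently needs no membrane potential to bind, and it follows fluid membrane domains. Depolarization clusters those domains, probably through MreB, instead of dissolving them.

With valinomycin I therefore expect large membrane foci beside surviving small ones. With vancomycin the small ones should disappear, and with nisin MurG should also move into the cytosol.

The rest of my plan follows.

1. I will titrate each drug to slow exponential growth by 50–70% without lysis. For valinomycin I will start near 10 µg/mL with 300 mM KCl, and perfuse a control chamber with the same salty medium.
2. I will load cells at an OD600 near 0.3, in rich medium at 30°C, and treat promptly because growth phase changes the native pattern.
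3. I will compare frames at 10 and 30 minutes, dropping cells that lose phase density. The early frame matters because small foci dwindle even under valinomycin. Untreated movies will show whether bleaching erases them too.
4. I will check for similar clustering with the fluid-domain dye DiIC12.
5. I will test depolarization with both DiSC3(5) and GFP-MinD, since compounds can interfere with the dye and some move MinD without depolarizing.
6. I will overlay GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound signal, as membrane-active drugs can create static clusters. Complete overlap means arrest, as with vancomycin and nisin. Movement should continue under valinomycin.

My verdict will rest on steps 5 and 6. The MurG patterns are qualitative, come from one drug per class and have inferred explanations, so the references must reproduce in our chamber first.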